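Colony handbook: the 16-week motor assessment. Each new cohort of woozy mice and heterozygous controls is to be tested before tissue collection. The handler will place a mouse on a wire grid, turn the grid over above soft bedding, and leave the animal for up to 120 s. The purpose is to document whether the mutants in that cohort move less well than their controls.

1. Film the trial and code the file, so that the scorer cannot know the genotype.
2. Note latency and the number of mice reaching 120 s. Both genotypes hang for most of the trial, so this alone misses the impairment.
3. Count a release whenever the hindpaws leave the grid while the forepaws hold. Never add releases to an error total. Controls release about twenty times as often as mutants, and penalizing them reverses the ranking.
4. Tally missed grasps and grip loss leading straight to a fall in their own columns, to keep them distinct from releases.
5. Count immobile episodes and sum their duration, because mutants pause while controls seldom do. Set the minimum from coded pilot videos, trying 1 s first. A 3 s rule could discard many pauses.
6. Where hang times differ, divide counts and immobile time by hanging time, because longer hangs allow more events.
7. Combine the sexes for releases, as that difference is established only when pooled.
8. Enter latency, immobility and releases as separate results. Take extra immobility as poorer function and extra releases as a likely sign of better function.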